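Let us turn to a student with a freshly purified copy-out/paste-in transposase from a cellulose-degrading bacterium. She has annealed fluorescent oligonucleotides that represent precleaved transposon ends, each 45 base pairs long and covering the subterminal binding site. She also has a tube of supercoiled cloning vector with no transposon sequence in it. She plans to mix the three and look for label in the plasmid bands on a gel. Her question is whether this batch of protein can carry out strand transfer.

Add the vector just as it is, supercoiled, to the enzyme and the labeled ends. Her plan is sound.

You may remember that supercoiling can make this kind of transposase appear inactive. That difficulty belongs to the first step, when the enzyme must join the two ends of an element within a donor to make a Figure-eight. For that reaction, we would cut the donor backbone before adding protein and keep uncut donor as a comparison.

But look at what her plasmid does. It carries no transposon ends and serves only as the target. Her ends arrive already cleaved, so she has bypassed end joining altogether. Integration can run much faster into supercoiled DNA, and cutting the vector could simply weaken her signal.

She should therefore start with submicromolar protein, take several time points, and include a tube without enzyme. She then stops the reactions, removes the protein, and runs the gel. Label that appears in the plasmid products only when enzyme is present tells her that the batch performs strand transfer.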